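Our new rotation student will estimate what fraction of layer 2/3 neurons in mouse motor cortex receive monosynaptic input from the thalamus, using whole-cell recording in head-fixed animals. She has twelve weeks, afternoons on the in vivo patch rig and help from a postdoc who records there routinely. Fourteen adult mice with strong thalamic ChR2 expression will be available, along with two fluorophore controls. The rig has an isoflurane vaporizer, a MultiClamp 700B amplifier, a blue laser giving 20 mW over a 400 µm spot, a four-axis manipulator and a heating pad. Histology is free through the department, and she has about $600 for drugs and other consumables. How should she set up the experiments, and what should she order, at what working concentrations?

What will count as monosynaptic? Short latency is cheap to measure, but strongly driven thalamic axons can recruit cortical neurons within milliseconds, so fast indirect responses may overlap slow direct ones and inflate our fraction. Blocking spikes gives us a standard against which to calibrate it. Slice protocols add 4-AP to restore release, so we should first ask whether release is actually lost under our conditions. First principles cannot settle that, but the few experimental data from living mice suggest that brightly lit ChR2 terminals generally keep releasing in TTX alone. The working surface concentration, about 1 mM, is equally empirical, and the minimum is unknown. Repeating the flashes after TTX in her first short-latency cells will show whether this holds on our rig.

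We will buy 1 mg of TTX, pipette glass and ingredients for ACSF and potassium gluconate internal. In each warmed, terminally anesthetized mouse, she should measure EPSP latencies with 2 ms pulses at 20 mW, then apply 1 mM TTX during the final recording and confirm that injected current no longer produces spikes. Persisting responses count as direct. If those cells separate cleanly by baseline latency, she can classify the rest that way, and otherwise she reports only TTX-tested cells.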